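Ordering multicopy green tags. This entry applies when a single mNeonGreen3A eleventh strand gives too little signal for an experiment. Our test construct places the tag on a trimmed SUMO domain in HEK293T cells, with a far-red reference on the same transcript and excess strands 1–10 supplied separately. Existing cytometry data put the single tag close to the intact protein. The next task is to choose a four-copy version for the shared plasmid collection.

1. Keep only positions 1–13 of every repeat, plus spacers. The discarded aspartate and two methionines are dispensable, and four untrimmed copies barely outshine one, probably because they stick together.
2. Order variants with one or two aspartates appended, each with phenylalanine or tyrosine at position 12. These changes may discourage contact between repeats.
3. Choose by median green-to-reference ratio among four-copy arrays, including the native one. Single tags cannot reveal interference between repeats, and the mechanism is only predicted, so each design needs measuring.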